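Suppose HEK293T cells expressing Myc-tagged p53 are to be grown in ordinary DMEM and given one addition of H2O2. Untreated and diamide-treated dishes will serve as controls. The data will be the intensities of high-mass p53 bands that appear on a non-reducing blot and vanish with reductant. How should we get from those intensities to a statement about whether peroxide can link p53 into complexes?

A hasty reading would take a blank peroxide lane to mean that peroxide cannot link p53. Yet a band records only complexes present at harvest, and that amount depends on both oxidant and culture glucose. At 4.5 g/L, peroxide gives no clear complexes although diamide works. After low-glucose culture, the two give similar amounts. It follows that a working diamide control cannot validate a high-glucose negative. Therefore culture at 1 g/L before treating, calculate induction as the peroxide signal minus the untreated signal in that medium, and report it with the glucose concentration.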